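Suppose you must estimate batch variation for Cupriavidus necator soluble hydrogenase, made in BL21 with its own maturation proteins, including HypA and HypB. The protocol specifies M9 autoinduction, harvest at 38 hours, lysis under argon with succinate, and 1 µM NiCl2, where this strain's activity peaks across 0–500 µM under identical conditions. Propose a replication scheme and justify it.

Model answer: Variable air damage during lysis is a natural concern, but the argon addresses it.

Every batch will share one supplement dose. If such a dose is borrowed from another system, replicates may all describe an underperforming process. Nickel poses that risk, since 1 µM can suffice for this enzyme while the IPTG-induced regulatory hydrogenase can gain up to 100 µM. Laboratories differ for unknown reasons, so each should check from 1 to at least 100 µM.

Here that check is already satisfied, for the same strain and conditions. Ordinary replication is therefore appropriate. Keep 1 µM, grow about six independent cultures on separate days, and assay each in duplicate. Average the duplicates, and report the mean and standard deviation across cultures.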